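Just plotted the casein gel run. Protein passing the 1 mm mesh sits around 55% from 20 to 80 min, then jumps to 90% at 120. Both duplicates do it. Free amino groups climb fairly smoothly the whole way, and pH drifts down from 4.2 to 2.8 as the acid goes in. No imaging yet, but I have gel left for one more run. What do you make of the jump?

If the gel is sticky and your mixing gentle, my best bet is that fine fragments sat on the mesh as clumps, which separated late. That needs no burst of proteolysis, but only looking will confirm it.

Otherwise, the pieces probably weakened throughout, then fell below 1 mm together. The early 55% would be fines and readily released protein. Falling pH would help, since pepsin works better towards pH 2 and the buffered gel interior lags behind the liquid. Smoothly rising amino groups fit either explanation, and with a 40-minute gap, the jump may really be a ramp.

The other candidate is sampling. If earlier points were aliquots but you emptied and rinsed the vessel at 120 minutes, both duplicates would share the same artefact. Check that first.

For the last run, keep the acid schedule and sample at 20, 60, 80, 90, 100, 110 and 120 minutes, ideally using separate pots sieved identically with minimal rinsing. At 60 and 100, gently pour an extra pot into a dish and photograph it undiluted, since dilution can hide clumps, then disperse and rephotograph. Record pH, photograph the retained pieces beside a ruler before rinsing, and measure their protein to close the balance. Stop pepsin after sieving, since neutralising can dissolve casein gel.

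Lumps that disperse into fragments below 1 mm point to clumping. Single pieces that shrink steadily point to erosion past the cutoff, while pieces that hold their size and then crumble point to collapse. If the jump disappears, suspect the earlier handling. With any spare gel, hold one pot at pH 4.2 from the start. If it stays on the plateau, acidification is driving the late breakdown.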